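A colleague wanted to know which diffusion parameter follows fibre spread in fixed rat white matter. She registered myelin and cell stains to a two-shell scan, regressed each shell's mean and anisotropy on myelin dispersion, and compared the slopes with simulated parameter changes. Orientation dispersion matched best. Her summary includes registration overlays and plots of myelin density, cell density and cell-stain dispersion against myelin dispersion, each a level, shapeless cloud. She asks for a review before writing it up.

Look first at whether myelin density falls as dispersion rises. When it does, a dispersion-only slope inherits a small change in the spherical mean, which can make extra-axonal space appear to replace axons, and the stain metrics must be fitted together. Her plots show no such trend for density or for either cell metric. Her slope therefore has nothing to inherit from them, and a joint fit would give essentially the same answer. The simple regression is appropriate, and she can write up orientation dispersion as planned.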